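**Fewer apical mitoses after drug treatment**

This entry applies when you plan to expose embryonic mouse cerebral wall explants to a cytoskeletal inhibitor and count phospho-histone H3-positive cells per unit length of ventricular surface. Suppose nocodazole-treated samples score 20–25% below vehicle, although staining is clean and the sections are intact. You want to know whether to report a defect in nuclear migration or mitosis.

**Possible cause:** The cells may be spread along more surface. In embryonic day 13 slices, 10 μM nocodazole increases apical length by about 20–30%, which by itself cuts density by around a fifth. Fixed-width windows hide this.

**Check:** Laboratories differ in what they find, and the amount isn't established for other ages, doses or microtubule drugs, so test your own preparation. Using the counted samples, match treated sections with those of vehicle littermates and trace the apical surface between corresponding landmarks. The expansion factor is treated length divided by vehicle length.

**If length is unchanged:** Raw density is fine. Brief treatment with 20 μM blebbistatin or 10 μM Y-27632, for instance, leaves endfoot size and mitotic density essentially unaltered in this tissue.

**If length has increased:** Multiplying treated density by your factor is a workable fix. It handles one axis and misses any spreading perpendicular to the section, so a small residual deficit is not enough to show impaired migration.

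**Action:** State the factor with your counts, and base the comparison on values that account for it.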